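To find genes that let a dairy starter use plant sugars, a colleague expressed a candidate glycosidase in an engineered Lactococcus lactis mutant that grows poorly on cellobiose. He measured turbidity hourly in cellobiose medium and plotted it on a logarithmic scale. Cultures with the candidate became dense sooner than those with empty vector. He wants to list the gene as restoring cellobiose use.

Treating empty vector as the baseline is customary, but it credits the gene for any harm that cloning happens to remove. In E. coli GR536, intact pBAD30 promotes prophage lysis, and an unrelated insert reduces it. Whether anything similar happens in this Lactococcus is unknown, although dairy strains often carry prophages.

The deciding experiment is to grow the plasmid-free mutant and a catalytically inactive construct alongside his two strains. If both keep pace with the candidate, leaving only empty vector behind, the glycosidase probably deserves no credit.

He should run all four on cellobiose and on glucose, with readings roughly six minutes apart and a linear axis. His hourly logarithmic curves could make early lysis and recovery look like a lag. A dip on glucose too would point away from sugar starvation. Supernatants collected near a dip should be diluted and tested for plaques on a sensitive lactococcal strain, bearing in mind that an unsuitable indicator will miss phage.

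He can list the gene if, specifically on cellobiose, it outgrows a control that behaves like the plasmid-free mutant.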